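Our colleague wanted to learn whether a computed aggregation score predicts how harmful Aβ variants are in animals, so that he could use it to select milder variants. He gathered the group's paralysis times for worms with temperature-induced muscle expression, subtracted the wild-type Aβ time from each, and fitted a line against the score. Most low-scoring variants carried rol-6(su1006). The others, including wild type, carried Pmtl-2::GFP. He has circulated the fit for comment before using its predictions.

For a given inducible muscle Aβ construct, a Roller strain is expected to reach paralysis later than one marked with intestinal GFP. In this fit, the Rollers cluster at low aggregation scores, so the marker alone could create the trend he hopes to see. Subtracting one GFP control from every point leaves that bias intact. The predictions should wait until the inputs have been rebuilt as follows.

First, and above all, he should pair each variant with a wild-type Aβ reference sharing its marker and temperature-sensitive smg-1 background. That means adding a Roller reference that expresses Aβ. Old measurements lacking a matched reference in the same run should be left out.

Second, he should establish a scoring window for each marker in a pilot. Synchronized third-stage larvae go from 16°C to 25°C, and counts follow every two hours, starting between hours 12 and 18, with GFP lines at the early end.

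Third, he should complete at least three runs, each using three populations per genotype that together exceed 100 worms.

Fourth, he should read the 50% point, T50, from each plot of fraction unparalyzed against time. The response to fit is T50(variant) − T50(same-marker reference), calculated within a run. He should also inspect the trend separately for each marker.

Fifth, he should measure Aβ by immunoblot around hour 24, summing monomer and oligomers down each lane and normalizing to loading. Poor expression could otherwise pass for mildness.

Finally, the most influential variants should, where practical, be retested as independent lines with the other marker and its reference. Their effects should retain their signs.

Deducting a single Roller offset would be an unsafe shortcut. Support for the delay comes from a small set of strains in one laboratory, and insertion site and copy number may play a part. His two wild-type references will show the gap for that pair only.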